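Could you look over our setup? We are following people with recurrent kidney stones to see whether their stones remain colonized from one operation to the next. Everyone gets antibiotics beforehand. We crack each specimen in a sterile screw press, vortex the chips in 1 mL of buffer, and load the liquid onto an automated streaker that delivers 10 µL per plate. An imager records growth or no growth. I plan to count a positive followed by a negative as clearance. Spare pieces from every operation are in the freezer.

I would change the crushing step before calling anything clearance. Your streaker takes only 1% of the liquid, so 300 released CFU give about three colonies on average. If most of those cells stay inside the chips, the plate can easily be empty. A patient could then appear to clear merely because the second stone broke more coarsely. A short run in a bead beater should release more, apparently without enough killing to cancel the benefit.

1. Practice on expendable pieces. Start with one 15-second cycle at about 8,000 rpm and settle on the shortest run that gives a slurry.
2. For every operation, weigh a similar amount of stone into a reinforced tube with metal beads and 1 mL of sterile buffer. Beat all specimens identically, including the earlier ones, and run blanks alongside them.
3. If grit troubles the streaker, spin very briefly and use the supernatant. Deliver 10 µL each to blood and MacConkey agar.
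4. Incubate for 48–72 hours at 37°C in 5% carbon dioxide. Make sure the imager flags single colonies, identify them, and multiply counts by 100 for CFU/mL.
5. Compare new positives with the blanks and that patient's urine cultures. The same species in urine is reassuring, while an unmatched environmental organism is suspect.
6. Test the press directly, since evidence for beating is slim and concerns hand grinding. Take one stone per patient and randomize equal masses to each device, using equal buffer volumes. Among n stones, the gain is (b − c)/n, where b grow only after beating and c only after pressing. Use the exact McNemar test and check whether weight differences explain the disagreements.

Then rebuild each patient's history from the beaten samples. Describe negatives as below the detection limit of about 100 CFU/mL, remembering that these conditions also miss anaerobes and some fastidious organisms.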